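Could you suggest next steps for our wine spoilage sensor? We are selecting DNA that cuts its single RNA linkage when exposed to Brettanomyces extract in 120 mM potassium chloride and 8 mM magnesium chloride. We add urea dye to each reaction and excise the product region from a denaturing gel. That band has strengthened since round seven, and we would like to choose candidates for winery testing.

Establish that the band contains cut DNA before choosing anything. Your potassium enters the loading mixture, where it can fold intact guanine-rich strands tightly enough to run with the product despite the urea. Those strands would also increase every round.

Elute the band, desalt it, heat it, and rerun it at once beside full-length and product markers. Cut DNA stays short, whereas unfolded intact DNA returns to full length. Also put an all-DNA version of the pool through your present procedure. Any fast band it gives cannot come from RNA cleavage. Extracts can contain nucleases, so check the unselected library for cutting too.

For future rounds, stop with 16 mM EDTA, or more if the extract adds divalent metals. EDTA leaves potassium free, so ethanol-precipitate and rinse with 70% ethanol. Redissolve in 7 M urea and EDTA without added salt, heat for five minutes at 90 °C, and load immediately, before folds can return.

The frequency of this artifact is unknown, so let your rerun decide. If most of the band is intact, resume from an early pool using the new workup.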